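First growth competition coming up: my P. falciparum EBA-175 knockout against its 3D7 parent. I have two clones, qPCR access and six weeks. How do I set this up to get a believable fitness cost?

Compete each clone against the parent in triplicate for 12 cycles, in both 0.5% AlbuMAX II and 10% human serum, leaving a week for setup and one for analysis. 3D7 invades well without EBA-175, but losing an invasion ligand can cost little in AlbuMAX and much more in serum. That may not hold for EBA-175, so test both.

1. Validate knockout-specific and wild-type-specific qPCRs on DNA mixtures from 10:90 to 90:10, aiming for 90 to 110% efficiency. Target the edited junction, because leftover plasmid can inflate marker counts.
2. Remove drug selection, test for mycoplasma, adapt all lines to each medium for two cycles and sorbitol-synchronize twice. Keep supplement lots constant.
3. Mix rings 1:1 at 0.5% total parasitemia and 2% hematocrit, using a different blood donor for each replicate, matched across media. Keep unmixed lines as specificity and reversion controls.
4. Freeze a pellet on day zero and every cycle, always at ring stage, since schizonts carry extra genomes. Feed daily and dilute every 48 hours to stay below 3%.
5. Plot the natural log of the knockout to parent ratio against cycle, fitting one slope per flask within your validated range. Report each clone's mean and confidence interval per medium. A slope of -0.05 is about a 5% cost per cycle, taking the knockout from 50% to 35%.

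Both clones should agree within each medium. If they don't, suspect clonal variation and sequence them. Add an unedited 3D7 transfectant as an alternative competitor if you have one, and keep shaking or static conditions constant, since motion can change invasion phenotypes.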